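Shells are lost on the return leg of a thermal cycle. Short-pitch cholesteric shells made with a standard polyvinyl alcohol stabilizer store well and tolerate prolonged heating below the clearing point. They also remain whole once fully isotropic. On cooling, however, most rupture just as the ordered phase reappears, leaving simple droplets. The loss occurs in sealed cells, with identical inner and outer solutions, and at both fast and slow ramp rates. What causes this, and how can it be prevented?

The likeliest cause is the PVA grade. Standard 87 to 89% hydrolysed PVA can fail as order returns, possibly because its acetate groups enter the isotropic liquid and are expelled by growing cholesteric domains, leaving bare interface. Between crossed polarizers, look for isolated bright islands just before rupture. Short-pitch mixtures may also pass through a blue phase, so check whether rupture coincides with one.

The simplest prevention is to avoid clearing, since even survivors return with an irregular texture that heals very slowly. If the aim is annealing, hold the sealed sample about 5 to 10 °C below the onset of clearing until the colour is uniform, which may take hours or longer.

If you must cross the transition, use at least 98% hydrolysed PVA at 5 wt% in both solutions, dissolved at 90 to 95 °C. This also largely removes the switch to focal conic texture just below clearing, should you need that. Survival may vary with the mixture and with repeated cycling, so count survivors among about 50 shells per grade after your full thermal program. Next, try thicker shells and closer density matching of core and liquid crystal, both of which help protect the thin side.

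Should those fail, lightly polymerize a few percent of reactive mesogen in the ordered state before cycling. The network supports the shell, at the cost of some pitch tunability.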